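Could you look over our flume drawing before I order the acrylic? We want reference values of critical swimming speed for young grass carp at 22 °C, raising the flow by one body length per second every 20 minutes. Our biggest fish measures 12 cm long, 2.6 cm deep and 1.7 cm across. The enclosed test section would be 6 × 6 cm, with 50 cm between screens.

These values come from fish tiring in water that must squeeze past them, so the section shapes the result. Your fish occupies π × 2.6 × 1.7 / 4 = 3.5 cm², just under 10% of the opening. Despite adequate tail clearance, expect speeds nearly a quarter lower than at 2%. The standard blocking correction restores little of that.

Set the side to √(fish area / target fraction), rounding up: 14 cm for 2%, which suits reference values. A 9 cm side stays below 5%, but that ceiling is only precautionary, so verify it against 14 cm using size-matched fish.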